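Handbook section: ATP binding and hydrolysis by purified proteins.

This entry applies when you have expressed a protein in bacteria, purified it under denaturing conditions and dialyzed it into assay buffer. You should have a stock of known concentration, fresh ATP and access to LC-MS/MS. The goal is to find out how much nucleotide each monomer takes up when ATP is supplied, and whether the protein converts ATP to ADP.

1. Extract some fresh protein before adding any ATP. Host ATP and ADP can persist through 6 M urea and extensive dialysis. Amounts are probably small, but the evidence is narrow, so check every preparation.

2. Incubate replicates of protein plus ATP (A), ATP alone (B), the same protein batch alone (C), and buffer (D). C is the essential addition, because B cannot show nucleotide that arrived with the protein. Without C, you may overstate binding and mistake old ADP for product.

3. Withdraw unseparated aliquots initially and at intervals, because turnover includes released ADP.

4. Desalt the remainders identically, or pellet and wash large assemblies, to remove free nucleotide. Dissociation makes the results lower bounds, so use an equilibrium method for short-lived complexes.

5. Measure recovered protein, since losses vary. Extract with 80% methanol containing labeled internal standards.

6. Calibrate in a matrix confirmed to lack nucleotide. Treat curves made in protein extract as standard addition, because their intercepts include its nucleotide.

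7. Inject solvent before C and D to rule out carryover. Separate ATP and ADP chromatographically, since ATP yields ADP in the source.

8. For each nucleotide, report total occupancy, (A − B)/monomer; baseline, (C − D)/monomer; and net gain, total minus baseline. Use moles and each sample's own protein recovery. Only gains exceeding replicate uncertainty show added binding. Omit the correction if the measured baseline is negligible beside the signal.

9. If the baseline is large, supply ATP with a label distinct from the standards, because replacement of host nucleotide produces no net gain.

10. Calculate turnover from ADP formation rates in the unseparated aliquots as (rate A − rate B − rate C)/monomer concentration. This removes both background rates.

11. Verify turnover by phosphate release, mock purification and active-site mutants, each with its own baseline, because contaminants can hydrolyze ATP. Mutations and EDTA may leave activity, so neither provides a blank.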